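Dear colleague,

Looking twice does not guarantee that you have seen the same thing twice. If different parts come into view, your comparison records that shift along with any real change.

Consider labelling spots on a young minipig's brain through a hole in its skull. Months later, the outer spots can seem to have gone dark, when remodelling bone has merely covered them. Mapping them against blood vessels gives a frame that does not depend on what happens to be visible.

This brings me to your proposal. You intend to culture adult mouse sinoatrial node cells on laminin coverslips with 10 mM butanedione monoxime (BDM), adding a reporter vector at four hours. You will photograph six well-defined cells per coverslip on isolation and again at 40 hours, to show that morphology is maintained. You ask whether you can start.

Your eye is the opening in the skull, and it will settle on whichever cells remain well defined. In the pig, success slips out of view. In your dish, damage would, and you might certify a failing culture. You need no landmarks, however, just fields chosen without regard to appearance.

Please make two changes first. Cells in BDM can become shorter and rounder by 40 hours, just as with no supplement, while enough stay handsome to fill a figure. Switch to 20 µM (S)-nitro-blebbistatin, which sustains both length and the proportion of spindles. Ordinary blebbistatin, near 6.5 µM, sustains length but lets some spindles go.

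Then, since other groups have had mixed outcomes, test this yourself. Divide three isolations among the drugs and plain medium, and image random wide fields at both times. Measure lengths, and include every rounded cell in the total when calculating the spindle percentage.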